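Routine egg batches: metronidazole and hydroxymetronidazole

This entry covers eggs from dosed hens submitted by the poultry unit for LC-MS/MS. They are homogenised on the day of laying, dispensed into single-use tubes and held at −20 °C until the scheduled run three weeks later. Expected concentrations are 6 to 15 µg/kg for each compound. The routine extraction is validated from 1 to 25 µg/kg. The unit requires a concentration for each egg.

1. Confirm the storage record. A month at 4 °C can remove most of both residues, but these tubes were frozen immediately, and both compounds keep for a month at −20 °C. No allowance for loss is needed.

2. Thaw one tube per egg and use the routine extraction, because the expected levels comfortably exceed its quantification limit.

3. Calibrate in blank egg from 1 to 25 µg/kg, which brackets the samples.

4. Report the measured values with storage time and temperature, so that readers can see how the samples were kept.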